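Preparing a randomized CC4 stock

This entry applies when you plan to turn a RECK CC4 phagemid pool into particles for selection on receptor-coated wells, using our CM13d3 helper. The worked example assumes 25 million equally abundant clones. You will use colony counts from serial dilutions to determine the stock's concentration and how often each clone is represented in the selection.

1. Purify the library plasmids from helper-free TG1. Do not superinfect that culture, because CC4 libraries made this way yield several logs less phage than wild-type CC4 or empty vector.
2. Introduce the pool by electroporation into DH5alpha already maintaining CM13d3. This pairing returns the library to parent-like yields of about 10^10 to 10^11 colony-forming units per mL.
3. Combine enough electroporations to reach 75 million transformants, because three per clone captures about 95% of the pool.
4. Allow recovery, then culture overnight at 32°C in a non-baffled flask. Use 50 µg/mL ampicillin plus 70 µg/mL kanamycin so that cells keep both phagemid and helper.
5. Pellet the cells, infect TG1 with dilutions of the supernatant, and count colonies on ampicillin. Titering requires an F-positive host.
6. Work out representation as titer × volume / 25 million. Expect 600 to 6,000 copies per clone in 1.5 mL, enough to pan directly after buffering and blocking.
7. Collect the selected phagemids in TG1, prepare their DNA, and return to step 2 for the next round.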